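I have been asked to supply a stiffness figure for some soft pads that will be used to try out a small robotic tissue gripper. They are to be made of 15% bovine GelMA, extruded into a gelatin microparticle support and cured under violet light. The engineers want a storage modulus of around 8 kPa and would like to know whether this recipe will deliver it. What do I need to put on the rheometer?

Most people would pipette spare ink into a mold and measure that, but it would only tell me about a casting. Highly functionalized 10% porcine GelMA printed in FRESH v2.0 ends up over ten times softer than cast, with about double the swelling. Our source and concentration differ, so I have good reason to find out how large our own gap is.

I will make prints and castings from each of three batches, keeping thickness, illumination and rinsing the same and noting the extrusion pressure. Once the support is melted off, I will test 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Some prints will get extra light. That may or may not help, and I will change our cure if it recovers much of the stiffness.

For now, dividing by 15–20 suggests that an ink casting at 8 kPa might give pads of only 400–500 Pa or so. I will warn the engineers today and approve the recipe only when the printed pads themselves reach their target.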